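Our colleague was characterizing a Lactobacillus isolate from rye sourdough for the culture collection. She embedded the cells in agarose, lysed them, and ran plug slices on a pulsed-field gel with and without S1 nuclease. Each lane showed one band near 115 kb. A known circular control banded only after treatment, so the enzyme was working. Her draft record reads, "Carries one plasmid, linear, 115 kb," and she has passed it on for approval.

The record should read, "At least one plasmid of approximately 115 kb, possibly linear; a co-migrating plasmid cannot be excluded." A large circle can stay in the untreated well and, once opened by S1, land on a linear plasmid of similar size. That would produce exactly this gel, and the enzyme control cannot rule it out.

For an exact count, she should sequence the isolate and investigate every unplaced contig, especially those with replication genes. Candidate circles need outward PCR from their ends and a sequenced junction.

The key experiment is a Southern blot of both lanes, wells included, with a unique probe for each replicon, checked for cross-hybridization. If one probe marks the band in both lanes while another moves from well to band after S1, two plasmids share that position.

Linearity needs its own test, because some circles band untreated. She should choose an enzyme that cuts once, far from the putative ends. A circle will give one full-length fragment, and a linear plasmid will give two shorter ones, of which a single probe may detect only one.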